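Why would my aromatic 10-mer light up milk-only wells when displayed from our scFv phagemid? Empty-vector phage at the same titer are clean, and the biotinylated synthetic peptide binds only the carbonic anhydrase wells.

My best bet is the combination of your peptide and the vector's linker. scFv phagemids often leave about 25 residues of tags and spacers before pIII, and a selective aromatic peptide can bind blocked wells in that context. Clean empty vector only shows that the phage itself isn't sticky. Your synthetic peptide result is good evidence that the carbonic anhydrase binding is real.

Sequence from the leader into gene III and translate the whole fusion, checking also for leftover variable domain, which can be very sticky. Then use inverse PCR to make it leader, peptide, three alanines, pIII, removing the tags and any amber codon. Anti-M13 detection needs no tag. The mechanism is unclear and this may not work for every peptide, so compare both versions.

Run threefold dilutions of both and their empty vectors, at matched virion concentrations, on carbonic anhydrase, milk, BSA and bare plastic. Spin the phage hard for five minutes first to remove aggregates, preincubate for 30 minutes in the matching blocker with 0.1% Tween 20 (Tween alone for bare plastic), and wash six times. If background falls and target binding holds, keep the short spacer. Lengthen it only if target binding is lost.

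If background remains, the aromatic residues may be binding weakly to milk proteins or polystyrene. Several copies per particle can make that survive washing, especially with Hyperphage, since ordinary helper gives mostly zero or one copy. Background confined to milk means you should switch blocker. Background everywhere that fades before the target signal does means you can simply use less phage, ideally rescued with M13KO7 or VCSM13. Phage detection is highly amplified, so it can reveal weak binding that the peptide assay misses.

In the same run, try competing with 1 to 100 µM free peptide, as solubility allows. Losing the target signal while the milk signal stays supports two separate interactions. If the phage remains sticky, carry on with the synthetic peptide and measure its affinity by BLI or SPR against a scrambled control.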